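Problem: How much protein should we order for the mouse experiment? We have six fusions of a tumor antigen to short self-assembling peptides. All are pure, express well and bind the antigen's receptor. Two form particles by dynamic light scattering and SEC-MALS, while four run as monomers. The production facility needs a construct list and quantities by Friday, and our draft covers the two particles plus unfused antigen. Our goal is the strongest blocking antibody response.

Revise the list before calculating quantities. A fusion that looks monomeric by both methods can still be substantially more immunogenic than unfused antigen, so the draft may omit your best candidate. Weak oligomers might form in tissue, although that explanation is unproven.

Exclude constructs only for poor purity, precipitation, inadequate yield or lost binding. All six remain eligible, and the facility should keep their monomeric fractions.

If groups are limited, favor varied peptide types with prior evidence of assembly, including some apparent monomers. Reproducibly slower receptor dissociation by surface plasmon resonance, or greater lymph node signal at 72 hours, can support a choice when compared with unfused antigen. Evidence for these hints is thin, so require neither.

For each chosen construct, order dose × animals × injections, plus an allowance for assays and handling losses. Do the same for unfused antigen with identical domain boundaries. Match dose and adjuvant, then let blocking activity, antigen titers and anti-scaffold titers decide which fusion advances.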